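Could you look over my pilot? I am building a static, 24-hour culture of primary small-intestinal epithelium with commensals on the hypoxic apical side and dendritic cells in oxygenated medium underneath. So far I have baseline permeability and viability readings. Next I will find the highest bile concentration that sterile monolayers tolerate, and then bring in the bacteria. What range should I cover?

Put the bacteria and dendritic cells into the very first titration, under your final oxygen conditions. Bile can kill sterile hypoxic monolayers, and commensals alone can overgrow them, yet the pair can preserve the barrier. Your sequence could therefore select too little bile.

Cover 0, 2, 4 and 8 mM, at 4:1 with phosphatidylcholine, with and without inoculum. Keep the dose nearest 4 mM at which combined wells resemble hypoxic wells lacking both in live/dead staining and permeability. Single-component wells may fail. This protection has not been widely tested, so recheck it whenever donor or consortium changes.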